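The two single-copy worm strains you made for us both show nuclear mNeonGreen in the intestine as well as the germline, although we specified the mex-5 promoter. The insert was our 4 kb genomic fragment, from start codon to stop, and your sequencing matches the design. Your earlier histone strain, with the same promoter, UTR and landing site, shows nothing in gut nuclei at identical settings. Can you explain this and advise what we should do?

The likeliest explanation is an intestinal regulatory element within your genomic fragment, probably in an intron. Binding sites for GATA factors, which drive intestinal transcription, are plausible candidates, even in a gene known only from the germline. The element could act as an enhancer on mex-5 or, if the tag is C-terminal, as an internal promoter producing a shorter tagged protein. Two matching strains make an insertion accident unlikely, and the clean histone strain argues against the promoter, UTR or landing site alone being responsible. Gut granule autofluorescence would not be nuclear.

We recommend rebuilding with the coding sequence only, replacing the native introns with about three synthetic ones and keeping everything else the same. We would also recode it for germline expression, which disrupts any elements within exons and lets us remove predicted piRNA sites that encourage silencing.

Before rebuilding, it is worth excluding the less likely possibility that protein made in the mother's germline persists in the offspring's intestine. That signal should be strongest in embryos and L1s and fade with growth, whereas bright adult gut nuclei point to new synthesis. For a direct test, cross transgenic males to non-transgenic hermaphrodites and image the cross progeny at your usual settings. Intestinal signal in those animals must come from their own transcription. Meanwhile, check published expression data for your gene and look for intronic binding by the GATA factor ELT-2, or TGATAA motifs on either strand. Such short motifs often occur by chance, so the introns remain only a suspect until replacing them or mutating the sites removes the signal.

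If the signal proves maternal, using adults may be enough. If it survives recoding, or you need the native introns, we suggest adding an auxin-inducible degron and expressing TIR1 only in the intestine. About 1 mM auxin is the usual starting point, and you should confirm that the germline signal is unaffected.

The current strains remain useful for germline imaging, but cannot establish germline-specific rescue or support germline-specific conclusions from whole-worm biochemistry. Nor do they show that the native gene is expressed in the intestine, which requires examining the endogenous product. Please keep them frozen, and send us images of L1s and adults along with the cross result, so we can settle the redesign and check gut nuclei in the replacement before shipping.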